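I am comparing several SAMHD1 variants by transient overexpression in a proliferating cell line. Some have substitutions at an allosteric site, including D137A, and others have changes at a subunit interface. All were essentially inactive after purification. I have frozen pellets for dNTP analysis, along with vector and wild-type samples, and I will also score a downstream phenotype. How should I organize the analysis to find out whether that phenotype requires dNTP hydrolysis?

A quick analysis would label all these variants hydrolase-dead and blame any lost phenotype on lost hydrolysis, even though the cells might still be losing dNTPs. Defects in activation or assembly can leave substantial activity under overexpression. For D137A, expect pools below vector but above wild type.

Your most important addition is a catalytic-site mutant such as D207N. Run it alongside the full panel at equal protein levels, and verify that its pools resemble vector.

Next, express each variant's effect on each dNTP as (vector − variant) / (vector − wild type). Calculate uncertainty over independent transfections, and compare the value with both zero, meaning no depletion, and one, meaning wild-type depletion. Follow up positive values by titrating toward endogenous expression and repeating in knockout cells. These steps test two unproven explanations, namely abundance and help from native subunits.

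Only then compare the separately measured phenotype with the pools. A variant can lose a phenotype while continuing to deplete nucleotides.

Findings on such mutants are inconsistent across labs, so confirm your ranking with an independent dNTP method.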